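Almost no free protein remains, so the coupling must have worked. That is an easy mistake when attaching small antibody fragments to lipid vesicles. Strong reduction, intended to expose one anchoring sulfur, probably opens an internal disulfide as well. The protein apparently picks up several lipids, and the singly anchored product becomes scarcer.

Likewise, adding surplus 1,3-diaminopropane to crosslink an acetoacetate-bearing polymer makes it soften at a lower temperature. Many linkers probably close into rings instead of bridging chains. Both procedures have a best dose, beyond which trying harder makes matters worse.

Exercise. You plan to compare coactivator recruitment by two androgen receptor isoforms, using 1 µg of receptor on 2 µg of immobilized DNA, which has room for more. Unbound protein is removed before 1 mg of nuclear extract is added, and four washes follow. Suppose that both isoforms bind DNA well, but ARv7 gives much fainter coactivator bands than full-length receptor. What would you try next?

Solution. A poor yield at one dose cannot tell you which side of an optimum you are on, because shortage and excess can both produce it. Receptor takes the place of the reductant or linker, and coactivator on the beads is the desired product. Adding ARv7 could therefore weaken the bands further and seem to confirm that it recruits badly. Only the pattern carries over from the chemistry, since the reason for this decline remains unknown.

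Try less as well as more. Excess factor can depress recovery while DNA is still unfilled, even after free factor is removed. Carry each isoform through the whole pulldown at twofold intervals from 0.06 to 4 µg, including a no-factor control. Find the lowest input giving near-maximal signal for an established coactivator. These inputs may be several-fold apart. Compare the isoforms at their own optima, on one gel, in three independent pulldowns.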